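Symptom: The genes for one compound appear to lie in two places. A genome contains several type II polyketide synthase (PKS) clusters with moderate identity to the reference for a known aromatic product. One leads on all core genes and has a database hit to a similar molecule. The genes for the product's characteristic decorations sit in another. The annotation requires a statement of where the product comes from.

Action: Inspect the cluster with the decoration genes for a complete minimal PKS, meaning a ketosynthase, chain length factor and acyl carrier protein. If all are present, propose it as the sole source. Reserve a two-cluster model for missing functions or experimental evidence of cooperation.

Reason: Moderate core scores and partial database hits largely record evolutionary kinship. They do not justify keeping the leader as the backbone supplier.

Check: Findings differ between laboratories, and exceptions are possible. Knock out the proposed chain length factor, look for product loss, and confirm rescue by complementation.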